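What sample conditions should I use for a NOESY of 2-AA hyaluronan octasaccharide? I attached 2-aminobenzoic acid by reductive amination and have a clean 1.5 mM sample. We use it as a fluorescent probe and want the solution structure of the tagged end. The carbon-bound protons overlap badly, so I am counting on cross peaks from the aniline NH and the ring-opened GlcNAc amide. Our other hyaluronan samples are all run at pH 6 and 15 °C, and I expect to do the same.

Make pH 9.4 your first candidate, and screen to about 10.

At pH 6 the aniline NH is likely to exchange too quickly. Generic rates would send you to pH 7.5 or 8 and predict that the amide vanishes above 9. However, the aniline seems to exchange by protonation even in mild base, and this amide can still give restraints above 9. The two rates are equal at pH = [pKw + log10(kA/kB)]/2, where kA is the aniline's acid-catalyzed constant and kB is the amide's base-catalyzed constant. Tenfold errors in both can shift that by one unit, so don't let estimates decide where you stop.

1. Dissolve the probe in 95% H2O and 5% D2O.
2. At 15 °C, record 1D spectra at, for example, pH 6, 7, 8, 8.5, 8.8, 9.1, 9.4, 9.7 and 10. Go colder if the signals are marginal.
3. Track the two linker protons separately, since the other amides may behave differently. Exchange at rate k broadens a line by about k/π hertz. Run the NOESY where the weaker signal is best.
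4. Assign proton and carbon shifts there and at pH 6. Negligible changes support one structure throughout, while large ones mean you may have only the alkaline form.
5. Compare the shifts with untagged octasaccharide, and give unchanged residues their known conformations. The opened ring is flexible, so fit an ensemble to its own NOEs and three-bond couplings.
6. Measure NH shifts against temperature. A shallow aniline slope, around −2 to −3 ppb/K, suggests a hydrogen bond to the ortho carboxylate.

The 9.4 figure rests on one shorter compound, and lower pH may still give useful restraints, so trust your own titration. Keep the untagged reference near pH 6, because reducing sugars can epimerize or degrade in base.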